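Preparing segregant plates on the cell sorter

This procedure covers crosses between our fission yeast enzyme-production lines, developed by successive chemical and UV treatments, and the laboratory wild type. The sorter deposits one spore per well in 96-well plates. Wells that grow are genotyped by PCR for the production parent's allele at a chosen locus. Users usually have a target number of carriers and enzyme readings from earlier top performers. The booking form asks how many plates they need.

1. Treat a 50% carrier rate as unverified. Mutagenized parents can carry rearrangements or harmful mutations that kill spores and deplete linked alleles. The sorter deposits spores impartially, but only survivors reach PCR.

2. Sort a pilot from the same cross and genotype 50–100 grown wells, including slow growers. Record the carrier fraction, p, and the fraction of wells that grow, e. This step matters most, because any skew depends on the particular parents.

3. Do not estimate p from top performers. An allele can be enriched among them while being scarce in the whole population.

4. For k carriers, find the smallest n with np − 1.645√(np(1−p)) ≥ k − 0.5. This gives about 95% assurance, whereas k/p suffices only on average. Use the lower confidence limit of p when rebooking would be costly.

5. Book n/(96e) plates, rounded up, because empty wells supply no genotypes. If no pilot is possible, assume a pessimistic p and store spare spores.

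6. Compare the final carrier fraction and its binomial interval with p, so that the next booking uses the better estimate.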